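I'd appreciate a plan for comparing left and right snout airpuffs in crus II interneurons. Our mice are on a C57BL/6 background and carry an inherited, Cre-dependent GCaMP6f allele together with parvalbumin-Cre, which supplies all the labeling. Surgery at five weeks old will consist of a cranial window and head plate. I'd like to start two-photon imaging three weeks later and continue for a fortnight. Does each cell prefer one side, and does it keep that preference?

A hasty answer would squeeze your recordings into the first week and throw away the fortnight you need to test stability. That urgency belongs to crus II interneurons near an AAV2/1-hSyn-D3cpv injection, which can be imaged only to around day 6 before blebbing and dying. Your indicator is inherited, and you inject no virus, so there is no such countdown from surgery. Use the ordinary approach.

1. Implant the window and head plate, give your usual postoperative care, and allow the three weeks for recovery and for the window to clear.

2. During the last of those weeks, accustom the mice to head fixation and the sound of the valves. This reduces movement during recording.

3. Take a reference stack and photograph the surface vessels so that you can find each field again. Parvalbumin-Cre also labels Purkinje cells, so select small somata in the molecular layer and draw their outlines tightly to limit signal from surrounding dendrites.

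4. Match the pressure and nozzle distance on the two sides. Otherwise, a stronger puff could pass for a cellular preference.

5. Image awake mice, since anesthesia suppresses these responses. Interleave left and right puffs in random order, collecting about 40 of each, and film the face so that you can identify trials with large movements.

6. Correct for motion, subtract local background, and calculate the fractional fluorescence change for each cell. Compare the mean responses to the two sides, using shuffled side labels to judge whether the difference exceeds chance.

7. Revisit the same cells every few days with similar laser power. Compare agreement between sessions with agreement between halves of one session, and treat the mouse as the unit of replication when drawing overall conclusions.

Go ahead with your three-week recovery and the full two weeks of imaging.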